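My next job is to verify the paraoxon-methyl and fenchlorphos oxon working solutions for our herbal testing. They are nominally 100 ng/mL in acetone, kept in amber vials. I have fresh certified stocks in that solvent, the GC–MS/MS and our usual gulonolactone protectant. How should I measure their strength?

I'll be judging one liquid by another, which misleads if only one contains something that damps the response. Plasma, for instance, brings small solutes that reduce its own measured digestion by a protease. In herbal extracts these oxons can come out at about half their level, instead of enhanced, perhaps through a matrix–protectant interaction.

That requires matrix, though, and these solutions have never touched a herb. Unknown and standard share one solvent, so a real shortfall will mean a weak solution.

Ordinary solvent calibration will do. I'll dilute the certified stocks to bracket 100 ng/mL, add gulonolactone identically to 0.1% throughout, inject in triplicate and read directly from the curve.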